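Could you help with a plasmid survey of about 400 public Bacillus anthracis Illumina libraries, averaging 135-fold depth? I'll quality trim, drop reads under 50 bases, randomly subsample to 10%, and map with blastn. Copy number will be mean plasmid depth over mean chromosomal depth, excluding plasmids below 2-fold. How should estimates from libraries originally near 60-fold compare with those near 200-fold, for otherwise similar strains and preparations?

Random subsampling reduces plasmid and chromosomal reads by the same proportion, so it leaves their expected ratio unchanged. Your 60-fold libraries will fall to about 6-fold on the chromosome, and the 200-fold libraries to about 20-fold.

Six-fold sounds thin, but you are averaging over whole replicons, so precision depends on the total read count. Assuming reads of about 150 bases, even a single-copy pXO2, at roughly 95 kb, would retain about 3,800 reads. That gives a sampling error of roughly 1.6%, compared with roughly 0.9% in the deeper libraries. The larger pXO1 and any extra copies improve on this, and the chromosome contributes almost no counting error. Include zero-coverage positions when calculating the means.

Your 2-fold cutoff corresponds to about 0.33 copies per chromosome in the shallow libraries and 0.1 in the deep ones, so plasmids at one copy or more will comfortably pass in both.

The two sets should give essentially the same copy numbers, with no systematic shift and only slightly more scatter at 60-fold.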